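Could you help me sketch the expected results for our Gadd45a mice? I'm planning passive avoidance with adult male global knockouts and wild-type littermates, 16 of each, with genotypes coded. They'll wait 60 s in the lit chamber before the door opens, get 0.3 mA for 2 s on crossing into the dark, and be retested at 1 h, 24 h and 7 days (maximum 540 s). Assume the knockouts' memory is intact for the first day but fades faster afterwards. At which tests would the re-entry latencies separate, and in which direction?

From the mouse's side, training is a minute in an exposed, bright chamber, an escape into darkness, and two seconds of unexpected shock. Naive animals of both genotypes should cross quickly, probably within tens of seconds of the door opening. At 1 h the mouse may still be aroused by shock and handling, but it also remembers the dark chamber. At 24 h it relies on consolidated memory, which is assumed to be intact in both groups.

The first concern is that each test is itself an experience. A mouse that re-enters without being shocked learns that the dark may be safe, so it reaches day 7 with some extinction as well as forgetting. To erase the difference, two brief exposures would have to bring wild types close to baseline. That is unlikely if animals are removed promptly after crossing, and those that never cross have no safe experience of the dark at all. Both genotypes should also receive similar exposure, since their early memory is equal. Faster extinction could contribute to a knockout deficit, but it would act in the same direction.

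The second concern is that a mouse with a weakened memory might still wait out all 540 s, hiding the difference. This would require most knockouts to remain at the limit after a week. A single 0.3 mA shock is mild, so some capped early values are plausible, but such persistent saturation is unlikely.

The latencies should therefore separate at 7 days, with knockouts re-entering sooner than wild types. The sketch should show short, overlapping training latencies, followed by long, overlapping latencies at 1 h and 24 h. At 7 days, wild types remain relatively high, perhaps with some decline, while knockouts fall further towards their training values. The size of that gap depends on how much faster their memory fades.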